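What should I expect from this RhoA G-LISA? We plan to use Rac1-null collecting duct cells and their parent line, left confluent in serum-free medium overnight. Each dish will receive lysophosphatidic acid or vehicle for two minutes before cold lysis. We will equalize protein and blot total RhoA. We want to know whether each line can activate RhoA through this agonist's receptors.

Unequal RhoA abundance is the obvious objection, and your total RhoA blot already answers it.

A whole-dish measurement can shrink an effect that belongs to only a few of the cells. When this mutant's division defect is under study, that matters: its excess RhoA activity appears in G2, and other phases mask it unless cultures are synchronized.

Such masking requires the effect of interest to be confined to a phase. Yours is a two-minute receptor response that resting cells make without approaching division, so ordinary lysates suit it. Expect activity to rise above vehicle wherever the pathway is intact. Go ahead with the dishes as planned, and compare stimulated with vehicle readings for each line across at least three experiments.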